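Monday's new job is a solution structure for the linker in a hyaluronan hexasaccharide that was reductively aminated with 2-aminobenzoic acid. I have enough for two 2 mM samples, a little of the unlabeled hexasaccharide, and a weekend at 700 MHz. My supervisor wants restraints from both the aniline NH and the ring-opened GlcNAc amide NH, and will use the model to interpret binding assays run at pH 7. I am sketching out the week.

A rushed structure from our usual pH 6 sample could show a loosely placed label simply because the aniline NH was too broad to give NOEs. Moving to 7.5 or 8, as generic exchange rates suggest, might give some restraints but would probably still undershoot. The aniline appears to exchange by protonation even in mild base, and the sugar amide can remain useful above 9. My leading candidate is therefore pH 9.4.

The rates cross at pH = [pKw + log10(kA/kB)]/2, where kA is the aniline's acid-catalyzed constant and kB is the amide's base-catalyzed one. Tenfold errors in both can shift that by a unit, so I won't let estimates bound my search.

1. I will dissolve the sample in 95% H2O and 5% D2O.
2. I will record 1D spectra at pH 6, 7, 8, 8.5, 8.8, 9.1, 9.4, 9.7 and 10, all at the NOESY temperature. The 9.4 figure rests on one compound, and my buffer and temperature may move it. If signals are marginal, I will try cooling.
3. I will track each linker NH separately, since the other amides may behave differently. Exchange at rate k adds about k/π Hz of linewidth. The NOESY goes wherever the weaker of the pair is best.
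4. I will assign proton and carbon shifts at that pH and at 6. Negligible changes would justify using the model for the pH 7 assays. Large ones would mean it may represent only the alkaline form.
5. I will compare shifts with the unlabeled hexasaccharide, keeping that at pH 6 because base can epimerize or degrade it. Unchanged residues can take their known conformations. The opened ring needs its own NOEs and three-bond couplings, fitted as an ensemble of several conformers.
6. I will measure NH temperature coefficients. An aniline value of only a few ppb/K in magnitude would suggest a hydrogen bond to the ortho carboxylate.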